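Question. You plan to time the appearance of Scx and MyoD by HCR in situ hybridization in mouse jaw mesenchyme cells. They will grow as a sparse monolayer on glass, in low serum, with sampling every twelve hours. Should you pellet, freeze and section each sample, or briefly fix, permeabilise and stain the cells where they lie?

Model answer. Timing a faint signal in uncut material requires that the detecting agent get inside. Where it must cross dense tissue, scarce targets can register late. In the embryonic jaw, whole mounts miss early Scx that fresh-frozen sections reveal, probably for this reason, and muscle wrongly seems to lead tendon.

That explanation needs overlying tissue, and a sparse monolayer has none. Every cell touches the probe solution, so cutting would remove no obstacle.

Stain the cells in place. Fix in 4% paraformaldehyde for about 10 minutes, permeabilise as usual, and apply both probe sets together. Image with constant settings, and report when each transcript first exceeds the no-probe control.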